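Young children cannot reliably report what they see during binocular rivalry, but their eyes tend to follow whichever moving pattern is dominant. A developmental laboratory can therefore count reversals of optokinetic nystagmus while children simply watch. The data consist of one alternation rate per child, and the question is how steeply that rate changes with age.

Such counts probably flatten the age trend. Slow alternators tend to be overcounted and fast ones undercounted, despite reference correlations approaching 0.9. Steady false detections combined with proportional misses would explain this without any special loss of short percepts.

Show each age group real motion reversals at several known rates, and regress detected rate on actual rate. Correct each child's rivalry rate by subtracting that group's intercept and dividing by its slope. Separate fits matter because unequal tracking quality can also exaggerate differences. Evidence remains limited, so validate the correction on unused recordings.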